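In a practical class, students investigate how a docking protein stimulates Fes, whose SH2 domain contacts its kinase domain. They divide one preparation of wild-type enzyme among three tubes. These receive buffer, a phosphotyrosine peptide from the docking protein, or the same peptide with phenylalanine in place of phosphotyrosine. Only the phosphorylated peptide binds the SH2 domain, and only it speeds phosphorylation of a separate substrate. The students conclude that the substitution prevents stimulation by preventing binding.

Question 1. When can a substitution that abolishes binding give a misleading account of kinase regulation?

Answer. Trouble arises when the substitution lies within a binding domain that also touches the catalytic domain. Replacing the SH2 pocket arginine, for example, may disturb the activating surface even though the domain stays folded. Reduced activity could then reflect lost binding, an altered contact or both.

Question 2. Does that concern apply to these tubes?

Answer. It does not, because the substitution is in the peptide. Every tube contains the same wild-type enzyme, with the same interface before anything is added. Any change that the bound peptide causes at that interface is part of the regulation being measured. There is no mutant domain to compare with wild type by NMR.

Question 3. How should the class complete its analysis?

Answer. The students should take initial rates from replicate reactions, subtract a blank without enzyme, and divide each rate by the buffer control. With the peptides at equal concentrations, their conclusion stands: stimulation by this peptide depends on binding under these assay conditions.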